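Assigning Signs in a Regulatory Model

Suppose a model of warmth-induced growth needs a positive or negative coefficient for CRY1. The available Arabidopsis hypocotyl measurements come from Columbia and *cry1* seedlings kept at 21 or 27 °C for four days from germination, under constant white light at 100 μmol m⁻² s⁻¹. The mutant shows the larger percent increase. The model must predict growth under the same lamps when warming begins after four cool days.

Such measurements arise because CRY1 masks the response of seedlings warmed from germination in bright light without long nights. After four cool days, or at about 10 μmol m⁻² s⁻¹, wild type responds strongly and exceeds *cry1* in percent increase. A negative coefficient could therefore predict the wrong order. Short days can also restore a strong wild-type response. Fit the coefficient only after measuring both genotypes at the intensity, schedule and day length being modeled. Evidence for the reversal is slim, and it does not establish that CRY1 directly promotes warm signaling.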